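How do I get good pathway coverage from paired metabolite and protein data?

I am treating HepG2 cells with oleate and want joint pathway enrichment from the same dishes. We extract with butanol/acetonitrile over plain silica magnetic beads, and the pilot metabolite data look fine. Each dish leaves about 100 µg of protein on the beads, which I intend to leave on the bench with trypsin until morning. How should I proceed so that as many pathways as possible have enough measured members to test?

Change the digest first, because enrichment can only use proteins you identify. On these beads, expect heat-stable rapid trypsin at 60 °C to give roughly a quarter more proteins than standard trypsin overnight at room temperature. The solvent aggregates the protein, and the aggregates may stay inaccessible without heat or denaturant, although that explanation is untested.

1. Add 420 µL of cold n-butanol:acetonitrile (3:1) to the cells, then 80 µL of aqueous beads at 10:1 beads:protein. Both 400 and 700 nm beads suit proteomics, but favor 400 nm for metabolites.
2. Sonicate cold for five minutes, rest on ice for five, and collect the extract on a magnet.
3. Resuspend the beads carrying 100 µg of protein in 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide.
4. Add rapid trypsin at 1:10 enzyme:protein and shake at 1,000 rpm and 60 °C for 40 minutes. For economy, 1:25 for 60 minutes does nearly as well. Do not assume your ordinary trypsin will survive this heat.
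5. Recover the supernatant, add 50 µL of 2.5% trifluoroacetic acid, and desalt.

The evidence for this is narrow, so try both digests on about four replicates each, with equal protein input. Compare protein and peptide identifications, sequence coverage and quantitative reproducibility.

Do not pick the winner by missed cleavages. The overnight digest can have the fewest while also finding the fewest proteins, because that figure describes recovered peptides and ignores whatever stayed on the beads.

Then process every dish the same way, and use the proteins you actually quantified as the background for protein enrichment.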